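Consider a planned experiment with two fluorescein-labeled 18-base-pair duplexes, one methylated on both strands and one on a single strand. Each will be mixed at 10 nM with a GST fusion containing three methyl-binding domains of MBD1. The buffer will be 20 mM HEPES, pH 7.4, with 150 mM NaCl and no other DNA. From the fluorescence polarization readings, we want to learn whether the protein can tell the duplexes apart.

Titrate the protein from low nanomolar to several micromolar against both duplexes at 150, 300 and 400 mM NaCl. The reason follows from how the signal forms.

Binding slows a duplex's tumbling. Expressing polarization as anisotropy, and assuming unchanged brightness,

r = r_free + (r_bound − r_free) × f.

For simple binding, the bound fraction is f = C/(C + K), where C is free protein concentration and K is the dissociation constant. If both duplexes share the same endpoints, their signal gap is

Δr = (r_bound − r_free) × [C/(C + K_both) − C/(C + K_one)].

When the constants are nearly equal, no protein concentration opens a useful gap. These constants depend on the buffer. On short DNA without competitor, this fusion shows little or no methylation preference by polarization at 150 mM NaCl, yet discriminates well at 300–400 mM. A single titration at 150 mM would therefore condemn a useful protein.

Findings vary among laboratories, which is why you measure all three conditions yourself. Keep 150 mM if its curves separate well. Otherwise, adopt the salt and protein concentrations giving the largest Δr.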